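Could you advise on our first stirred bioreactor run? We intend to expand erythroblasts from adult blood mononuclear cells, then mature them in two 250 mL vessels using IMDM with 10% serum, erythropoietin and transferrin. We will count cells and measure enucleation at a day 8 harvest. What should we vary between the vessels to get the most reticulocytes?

Vary the basal medium, which tuning supplements or stirring would leave untested. In dishes, cells like yours give higher counts and roughly double the day 8 enucleation in human plasma-like medium (HPLM) compared with IMDM. That advantage is not established in bioreactors, so split one batch between an HPLM vessel and an IMDM vessel. Match supplements, density, feeding and stirring. On day 8, multiply each cell count by its enucleated fraction to get reticulocyte yield. If HPLM yields more, confirm with other donors and switch. If it does not, keep IMDM.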